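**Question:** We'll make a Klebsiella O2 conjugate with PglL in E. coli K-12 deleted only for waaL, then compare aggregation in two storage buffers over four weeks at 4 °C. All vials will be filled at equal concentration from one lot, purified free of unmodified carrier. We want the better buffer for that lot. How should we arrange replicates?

**Best answer:** A supposedly clean host always makes me pause, because a stock's leftover functions can masquerade as experimental effects. K-12 retains O-antigen genes that can sharply reduce O2 glycosylation even without waaL. To mislead you, though, that would have to affect the quantity you're comparing, as it would if you were judging production efficiency.

Your comparison starts after purification, with identical material in every vial. The host may reduce your supply, but it cannot create a difference between buffers.

Keep your strain. Fill, say, three separate vials per buffer per time point, include day zero, randomise the measurement order, and treat the vial as your replicate.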